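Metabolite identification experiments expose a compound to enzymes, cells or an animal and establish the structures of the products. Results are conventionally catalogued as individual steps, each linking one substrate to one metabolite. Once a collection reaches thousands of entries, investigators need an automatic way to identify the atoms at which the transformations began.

Atom mappers are not interchangeable for this task. Catalogued steps omit co-reactants, leaving newly attached atoms without an origin. RXNMapper can match these to atoms already in the substrate and so report fictitious bond changes. This is the probable reason that its exact-match rate falls some fifteen to twenty percentage points below that of maximum common substructure (MCS) alignment. LocalMapper, also a learned model, does not show this deficit.

Begin with MCS on structures standardised for charge and tautomer. Use size and containment to classify each pair as an addition, an elimination or a complex change. Chemical rules then locate the starting point, such as the atom accepting a conjugate or the carbonyl carbon of a hydrolysed ester. Symmetry-equivalent atoms share the label.

Because the ranking has not been widely tested, compare mappers against local expert annotations. Keep exact, partial and neighbour-only matches apart, as crediting any overlap can reverse the order. Examine partial matches for original atoms assigned to added groups. The ranking should not be applied to balanced synthetic reactions.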